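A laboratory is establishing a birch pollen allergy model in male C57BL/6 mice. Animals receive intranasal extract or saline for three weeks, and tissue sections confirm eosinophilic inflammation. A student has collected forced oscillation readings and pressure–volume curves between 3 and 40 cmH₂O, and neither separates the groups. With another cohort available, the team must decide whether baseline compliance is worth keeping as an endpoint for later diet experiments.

**Question 1. Do these readings justify dropping compliance?**

They do not, because both maneuvers can miss a large deficit. With dust mite allergy, compliance appears about 3% lower by oscillation and 6% lower by partial loops, yet about 35% lower by a full-range loop that begins with degassed lungs. Reaching 40 cmH₂O is therefore insufficient. Removing the gas probably helps by giving all lungs an identical starting volume. So far, the student can say only that two insensitive maneuvers detected no difference.

**Question 2. How should the next cohort be measured?**

The student should test within three days of the final dose and complete all other mechanics first, because degassing ends the animal's life. Each deeply anesthetized mouse is ventilated with pure oxygen for about five minutes. Its airway is then blocked for about five minutes while the oxygen is absorbed.

A slow ramp to 40 cmH₂O gives total lung capacity (TLC) as the delivered volume. Deflation to −10 cmH₂O leaves residual volume (RV), and vital capacity equals TLC − RV. The primary outcome is C = ΔV/ΔP on the linear deflation segment, near 3–7 cmH₂O, with identical limits for every mouse. The student should also record deflation volume at 10 cmH₂O as a percentage of TLC, and screen each run for leaks or incomplete degassing.

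**Question 3. How should the result guide the diet experiments?**

This cohort should serve as a pilot. The percentages above come from female BALB/c mice in a single laboratory and may not carry over to another strain, sex or allergen. If C is reduced by Δ with standard deviation SD, each diet group needs about 16[SD/(fΔ)]² mice, where f is the fraction the diet is expected to reverse. Any improvement might reflect less fluid in the airspaces, so it would not by itself demonstrate softer tissue or reduced airway hyperresponsiveness.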